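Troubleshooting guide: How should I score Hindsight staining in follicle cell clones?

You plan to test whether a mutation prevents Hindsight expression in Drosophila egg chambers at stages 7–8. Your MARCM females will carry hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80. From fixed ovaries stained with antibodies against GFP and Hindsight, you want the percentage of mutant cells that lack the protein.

Run a control lacking only FLP before equating green with mutant. Apparently leaky follicle cell GFP is known from stage 6 onward in one set of these stocks, though it may not affect yours. Non-mutant green cells with normal Hindsight would make a complete defect look partial.

Keep Gal80 copy number equal, as a second copy could suppress the signal you are checking for. Match heat shock, temperature, gentle dissection, staining and imaging, then tally green cells separately at each stage.

If the control is dark and experimental ovaries contain clones, score that stage by GFP.

If the control has green cells, use loss of ubiquitin-driven nuclear RFP instead. Open the ovaries gently with needles, and pipette only after fixing, with 1000 µl tips. Damage can still remove the marker and other proteins, so missing Hindsight does not confirm a clone. Look for a bright twin spot outside the polar and stalk cells, and be wary of residual RFP or dim adjoining nurse cells. Drop patches with condensed DNA and diffuse nuclear signals, and calculate your percentage from the clones that pass.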